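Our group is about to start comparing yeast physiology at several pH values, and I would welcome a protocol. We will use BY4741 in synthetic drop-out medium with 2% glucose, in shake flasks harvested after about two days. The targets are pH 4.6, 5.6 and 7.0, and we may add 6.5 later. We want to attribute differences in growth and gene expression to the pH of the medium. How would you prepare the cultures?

The key is to split the nitrogen equally by weight between ammonium sulfate and urea, and to buffer lightly. Left in ordinary ammonium medium, your cultures would reach about pH 3.5 by harvest. Yet even about 35 mM citrate-phosphate produces a long lag at pH 7, and unbuffered urea by itself gives a long lag and slower growth. The mixture grows normally and holds pH better than either source alone at the same buffer strength, probably because urea use offsets the acid from ammonium use.

First, for one liter, dissolve 1.7 g yeast nitrogen base lacking amino acids and ammonium sulfate, 20 g glucose, your drop-out supplement, 2.5 g ammonium sulfate and 2.5 g urea.

Second, add one-tenth-strength citrate-phosphate in these volumes.

| Target pH | 1 M Na₂HPO₄ | 1 M citric acid |
|---|---|---|
| 4.6 | 9.4 mL | 5.3 mL |
| 5.6 | 11.6 mL | 4.2 mL |
| 7.0 | 16.5 mL | 1.8 mL |

Third, trim the pH with either stock, make up to volume and pass the medium through a sterilizing filter. Heat would decompose the urea. Don't swap in Tris, which allows a slide from pH 7 to nearly 5 even at 100 mM.

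Finally, grow the cultures and measure their pH at harvest. Allow for a drop of 0.1 to 0.2 at the acidic targets and up to 0.5 at neutrality.

For work confined to pH 4.6–5.6, five times these buffer amounts gives tighter control without harming growth. The amounts for pH 6.5, which are 14.2 and 2.9 mL, are interpolated. Before adding that target, pilot it beside ordinary medium, comparing lag, growth rate and supernatant pH at 0, 24 and 48 hours.

For your three current targets, go straight ahead with the dilute recipe and report each harvest pH with the expression data.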